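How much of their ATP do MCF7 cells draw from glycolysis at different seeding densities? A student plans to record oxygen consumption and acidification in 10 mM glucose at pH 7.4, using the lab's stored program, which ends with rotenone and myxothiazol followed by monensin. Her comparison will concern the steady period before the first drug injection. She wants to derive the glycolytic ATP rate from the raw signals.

The first question is which state the acid readings describe. After respiratory blockade and monensin, MCF7 cells lacking sugar can show an apparent glycolytic capacity near a sixth of the glucose value. Capacity measurements therefore need sugar-free wells and a calculation with and without that floor. Her readings come from glucose-fed cells before any drug. The floor is measured in a different state, so the ordinary derivation applies.

1. The instrument sees a pH change, whose size depends on buffering. Divide the blank-corrected acidification rate by the medium's buffering power, expressed as pH change per amount of acid added. This gives total proton production, P.

2. Some oxygen use occurs outside the respiratory chain. Subtract the oxygen consumption remaining after rotenone and myxothiazol from the pre-drug rate. This gives mitochondrial oxygen consumption, R.

3. Complete glucose oxidation releases one carbon dioxide per oxygen molecule consumed. At pH 7.4, about 95% of that carbon dioxide becomes bicarbonate and releases a proton. Respiratory acid production is therefore about 0.95 × R.

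4. The remaining acid accompanies lactate export, so L = P − 0.95 × R. Each lactate made from glucose comes with one proton and one net ATP, which makes L the ATP rate from this route.

5. Glucose that goes on to be oxidized also passes through glycolysis. It yields two glycolytic ATP for every six oxygen molecules consumed, adding R/3.

6. Add the two routes to obtain glycolytic ATP production, L + R/3, keeping all rates in matching units such as picomoles per minute. Normalize to cell number or protein so that densities can be compared.

For the glycolytic share, she divides this rate by the sum of glycolytic and oxidative ATP production, with the latter calculated from oxygen consumption as usual. She should report these standard values with no floor subtracted.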